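A treatment meant to abolish an activity often only reduces it, and a responsive system can make much of what remains.

The traditional mutation used to stop the stress signal ppGpp from binding one site on bacterial RNA polymerase spares most contacts with the signal's guanine base. The mutant tolerates DNA damage fairly well, possibly because some binding persists, and so an important site looks minor.

Similarly, heavily irradiated soil can retain a few resistant bacteria. Once the soil is moistened they may multiply, and their colonies are credited to whichever strain the experimenter added. In both cases, an unmeasured remainder has been entered in the argument as zero.

**Worked case**

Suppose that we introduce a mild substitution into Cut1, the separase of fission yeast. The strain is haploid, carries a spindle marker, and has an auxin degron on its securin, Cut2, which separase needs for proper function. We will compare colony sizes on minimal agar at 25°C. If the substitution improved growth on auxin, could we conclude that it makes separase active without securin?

That conclusion treats depleted securin as absent, just as the binding site was presumed dead and the soil sterile. Any surviving Cut2 could still assist separase, and the mutation would get the credit.

Securin adds a complication that neither comparison predicts, because it also inhibits separase. In budding yeast, a degron can leave 10–20%, probably enough to activate the enzyme but too little to hold it back. Those cells suffer from excess activity, and weaker separase improves their growth, whereas a full deletion can be made sicker by changes in either direction. For fission yeast this is only a suspicion, but the supposedly activated Cut1 might be impaired.

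Measure the remaining Cut2, then compare a modest extra dose of wild-type cut1 with empty vector, at an auxin concentration allowing poor but measurable growth. Rescue would be consistent with a more active mutant, and no change would leave the assay uncalibrated. If extra separase worsens growth, read the better-growing mutant as less active.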